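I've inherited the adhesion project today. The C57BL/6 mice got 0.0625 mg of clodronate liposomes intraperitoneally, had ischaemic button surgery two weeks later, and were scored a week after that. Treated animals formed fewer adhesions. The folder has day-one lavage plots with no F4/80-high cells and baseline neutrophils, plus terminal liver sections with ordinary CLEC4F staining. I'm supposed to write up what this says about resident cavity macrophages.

Can I call this local? Quiet neutrophils only tell me the cavity wasn't overtly inflamed. That dose still reaches the circulation and kills most Kupffer cells by the next day, and the omentum probably loses some macrophages too. Monocytes refill the liver and switch on CLEC4F, so those sections would look fine either way.

I need liver and omentum alongside lavage, with controls, at 24 hours, surgery and scoring. I'll count F4/80-high, CD11b-intermediate Kupffer cells, then ask what fraction carries TIM4. A full count with a smaller fraction means replacement. Until returning cavity macrophages restores adhesions, my draft will say "depletion across several tissues."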